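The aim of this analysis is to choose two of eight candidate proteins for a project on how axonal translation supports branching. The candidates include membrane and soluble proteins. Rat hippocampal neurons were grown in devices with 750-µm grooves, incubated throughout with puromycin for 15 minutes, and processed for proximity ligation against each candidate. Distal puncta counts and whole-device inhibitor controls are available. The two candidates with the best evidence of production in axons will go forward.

Because puromycin reached the somatic compartment, the existing counts will not determine selection. Somatic labelling can itself produce distal signal at this distance and duration, so a heavily exported protein could be chosen by mistake. Global inhibition cannot reveal this.

For each candidate, we will measure axonal density after axon-only labelling (A), soma-only labelling (S), and axonal inhibitor pretreatment followed by axonal labelling (B). We will use matched pulses, a lower volume on the treated side and immediate fixation. Both compartments will be imaged, and somata must be virtually blank for A and labelled for S. Counts will be normalised to tubulin-positive area at matched distances across independent cultures.

Candidates will qualify if A exceeds B and falls after about 24 hours of axon-restricted siRNA. Priority will go to those for which A also exceeds S. We will report (S − B)/(A − B), retesting high values with shorter pulses, and will never subtract S from A. No shared correction will be applied, because evidence on crossover is sparse and soluble candidates may show less.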